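Vessel-tracing software is meant to spare us counting branches by hand. Trained on eye and chick membrane photographs, it can render one thick vessel in a fluorescent skin image as a mesh, possibly because the width and texture are new to it. Branch counts soar.

A respiratory inhibitor can also disappoint after a move. A dose sufficient for human cancer cells may only partly block mouse melanoma cells, perhaps through a difference in the target protein. In each case, success was established on one class and presumed for another.

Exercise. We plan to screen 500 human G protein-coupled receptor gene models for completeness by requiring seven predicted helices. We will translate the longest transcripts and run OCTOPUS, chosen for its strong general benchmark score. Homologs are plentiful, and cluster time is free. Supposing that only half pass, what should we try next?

Solution. The screen's credentials come from a population unlike the one being screened, so our expectations reflect the original population's ease. The diverse benchmark matches the training photographs and human cells. Our receptors match the new specimens, with the added problem that relatives can repeat a single error. We could end up rebuilding sound gene models. The analogies cannot tell us whether helices are being added or missed.

A pass rate near half can come from the predictor alone. Gathering more homologs or taking the next benchmark leader is no dependable fix, because neither profiles nor general scores establish family accuracy. Evidence from different labs conflicts, even over rankings.

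Compare the failures with curated annotation. Remove signal peptides, then score several different algorithms on trusted receptors from each large subfamily, using this pipeline. Rescreen with a consensus that weights predictors by accuracy, from 0 to 1, and experimental topology by about 20. Inspect whatever still fails.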